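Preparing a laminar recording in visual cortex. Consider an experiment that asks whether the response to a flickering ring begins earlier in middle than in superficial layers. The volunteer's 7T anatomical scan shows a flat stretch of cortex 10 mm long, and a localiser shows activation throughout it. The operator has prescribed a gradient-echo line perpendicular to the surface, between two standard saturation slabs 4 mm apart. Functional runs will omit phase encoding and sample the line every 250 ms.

Standard slabs have blurred edges, so this line may greatly exceed 4 mm. Some scanners deliver around 8 mm here, whereas others need overlapping slabs to match that. Measure locally, using phase-encoded images at functional timing and an unsaturated reference. Begin at +4 mm and close the gap stepwise, recording half-maximum width and centre signal. Narrowing saturates the line itself, so pursue overlap only while enough signal remains. Choose the narrowest line with adequate temporal SNR, typically 6–9 mm. Reaching about 4 mm without heavy loss takes thin, sharp inner bands plus thick outer bands.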